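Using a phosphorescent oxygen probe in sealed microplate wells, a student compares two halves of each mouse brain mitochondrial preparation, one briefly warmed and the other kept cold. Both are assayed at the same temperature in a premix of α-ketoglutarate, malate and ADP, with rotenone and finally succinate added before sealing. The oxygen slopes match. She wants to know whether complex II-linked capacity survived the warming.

Declaring capacity intact would overlook possible inhibition in both halves. Each slope reflects capacity multiplied by the fraction left uninhibited, so unequal capacities can yield equal slopes. That fraction probably depends on oxaloacetate, which inhibits complex II. Even under rotenone, this exchange continues:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Her premix pushes it leftward. She should therefore replace α-ketoglutarate with 10 mM glutamate, alongside 2 mM malate, 2 mM ADP and 10 mM pyruvate, then compare slopes after about 1.5 µM rotenone and 10 mM succinate. Supporting evidence is limited, so she should test both premixes side by side.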